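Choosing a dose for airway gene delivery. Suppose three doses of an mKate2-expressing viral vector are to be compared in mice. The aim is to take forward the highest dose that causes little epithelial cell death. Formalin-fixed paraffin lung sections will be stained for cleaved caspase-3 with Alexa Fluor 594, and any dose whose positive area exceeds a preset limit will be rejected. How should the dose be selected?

The selection depends above all on keeping delivery and cell death in separate channels. Paraffin processing leaves mKate2 fluorescent in mouse lung, and it passes the Texas Red filters used for Alexa Fluor 594. Setting autofluorescence aside:

Recorded area = caspase area + reporter area above threshold − area common to both.

A dose that reaches more cells can therefore look more toxic without killing any more of them, and the best dose could be rejected.

Assign Texas Red to the reporter and begin with Alexa Fluor 647 for caspase. Prepare antibody-free sections from reporter-positive and reporter-negative lungs, matched for treatment and processing, including retrieval. Photograph them at the exposure intended for the study, with identical display settings. The channel is suitable when both remain below the proposed threshold. If only the positive section exceeds it, reporter light is entering; if both do, autofluorescence must be dealt with.

With the threshold fixed against these controls, calculate caspase area as a fraction of epithelial area for each mouse. Take forward the highest dose that meets the limit in the clean channel.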